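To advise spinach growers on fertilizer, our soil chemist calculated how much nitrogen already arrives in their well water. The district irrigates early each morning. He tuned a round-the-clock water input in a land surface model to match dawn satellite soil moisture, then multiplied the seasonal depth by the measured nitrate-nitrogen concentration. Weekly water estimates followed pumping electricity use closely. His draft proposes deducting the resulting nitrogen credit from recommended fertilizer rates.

Refit the water depth using the growers' morning hours before issuing any credit. Water delivered all day can leave a model persistently drier than the same quantity delivered at once. Closing a moisture gap as slight as 0.01 cm³/cm³ can take upward of 20% more irrigation, so his depth, and with it the credit, could be around 1.5 times the truth. Growers would then underfertilize. Tracking electricity use supports only the weekly pattern.

He should simulate about 100 morning-applied amounts per window of 16–24 days, giving each the weight exp(−Σ(observed − simulated)²/(2σ²)), with σ the satellite error standard deviation. After normalizing, he should subtract rainfall from the weighted mean input and carry resampled states forward. The nitrogen delivered in kg/ha is 0.01 × seasonal irrigation in mm × nitrate-nitrogen in mg/L. If start times are uncertain, he should report the range across plausible schedules.

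Reports from other laboratories vary, so I also request a local check. Simulate a known morning-watered season, fit it both ways, and compare each recovered total with the input.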